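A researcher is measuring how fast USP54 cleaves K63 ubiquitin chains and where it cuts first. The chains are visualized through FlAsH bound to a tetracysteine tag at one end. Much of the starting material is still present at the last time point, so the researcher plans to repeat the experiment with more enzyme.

**1. Why could the repeat look successful and still mislead?**

FlAsH impairs USP54. Additional enzyme may give convincing product bands, but the activity per enzyme would still be understated. The extent of the impairment is not established, so it cannot be corrected by calculation.

**2. What substrate should the researcher make?**

The proximal ubiquitin should end in a short tail bearing a lone cysteine, in place of its final glycine. After chain assembly, that cysteine is labeled with 1.1 equivalents of TAMRA–maleimide, the reaction is quenched with DTT, and leftover dye is removed. Rebuilding is worthwhile because cleaning up the old stock may achieve nothing if bound FlAsH is responsible, which remains an open question.

**3. What must happen before the enzyme concentration is optimized for the fluorescent assay?**

The researcher should find a suitable concentration with unlabeled chains, then show by Coomassie that TAMRA chains disappear equally fast under the same conditions. Only then does fluorescence give a trustworthy rate, with early fluorescent monoubiquitin marking cleavage next to the proximal unit.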